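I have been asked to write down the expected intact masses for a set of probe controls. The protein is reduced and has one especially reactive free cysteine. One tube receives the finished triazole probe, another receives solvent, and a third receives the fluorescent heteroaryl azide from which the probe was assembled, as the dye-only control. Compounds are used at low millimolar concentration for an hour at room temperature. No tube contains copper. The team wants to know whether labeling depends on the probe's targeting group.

A quick answer would put "no change" beside the dye-only tube, and then blame any labeling there on the fluorophore. Both could be wrong. The precursor has an azide that the finished probe lacks, and under these conditions a reactive thiol can attack it without any click partner or catalyst.

For that tube I will write down unmodified protein at 0 Da, a sulfenamide at the azide's average mass less 28.01 Da, and a sulfur-loss form at −32.06 Da. I will not assume the first is largest, and I do not expect an adduct that keeps its azide. The processing range has to reach below the parent, with enough accuracy to tell −32.06 from dehydroalanine at −34.08.

To test the fluorophore itself, I will ask for the corresponding amine instead.

If the two products depend on cysteine, solvent-treated and thiol-blocked protein will lack them. Lowering the source energy will help show whether sulfur loss comes from adduct breakdown. Abundances need a time course, since support is limited and does not extend to ordinary cysteines, alkyl azides or micromolar labeling.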